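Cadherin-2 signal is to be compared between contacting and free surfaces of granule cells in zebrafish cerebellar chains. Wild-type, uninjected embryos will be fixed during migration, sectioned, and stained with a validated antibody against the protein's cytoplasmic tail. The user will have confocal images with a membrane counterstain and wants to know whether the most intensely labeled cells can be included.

Discarding the bright cells as perturbed would bias the result against cells naturally rich in cadherin. Brightness is a concern when living cells overexpress a construct, notably tail-bearing, ectodomain-deleted Cadherin-2, which prevents them from joining chains. These embryos express no construct, and the antibody arrives after fixation, so it cannot have altered migration. No redesigned reporter or live tolerance test is needed. Run the usual staining controls, avoid detector saturation, subtract background and compare the surfaces, allowing for the two membranes at each contact. Keep the bright cells in.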